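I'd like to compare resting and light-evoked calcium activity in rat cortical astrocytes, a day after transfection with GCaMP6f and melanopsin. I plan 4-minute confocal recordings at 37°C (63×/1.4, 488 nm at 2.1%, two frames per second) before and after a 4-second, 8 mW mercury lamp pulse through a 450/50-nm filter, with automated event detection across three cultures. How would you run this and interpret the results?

My first question is whether the resting recording is dark as far as melanopsin is concerned. It absorbs maximally near 480 nm, so the 488 nm laser is almost ideal for activating it.

I don't know the power behind 2.1%, but I'll take roughly 10 µW at the sample over a field 200 µm across. That averages about 6×10^16 photons per square centimetre per second. With an activation cross-section near 10^-16 square centimetres, each pigment molecule could be excited several times a second. Even at a hundredth of that power, most would be activated within the first minute, and Gq signalling needs only a fraction of them. Scanning doesn't protect the cells, because the activated pigment outlasts the half-second between frames.

The lamp is much brighter and delivers 32 mJ, against roughly 2.4 mJ from the baseline recording, but both doses are far beyond what the pigment needs. By the time the pulse arrives, I would expect four minutes of signalling, with some desensitization, calcium store depletion and possibly loss of chromophore.

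Could the lamp still produce events? It could, since intense blue light can raise astrocyte calcium photochemically, and I estimate several watts per square centimetre here. A response would therefore not by itself implicate melanopsin.

As planned, I would be comparing laser-stimulated cells with the same cells after additional light. I expect inflated resting activity, especially early in imaging, and a blunted or absent melanopsin-specific increment. I would switch to a red indicator such as jRCaMP1b, excited with minimal power at 561 nm or preferably nearer 590 nm, and confirm that imaging onset evokes nothing. I would supply retinal, keep the cells dark, find them without blue light and titrate the pulse well down, including sham pulses and melanopsin-free cells. If GCaMP6f must stay, resting activity has to come from melanopsin-free cells, and the first frames in melanopsin cells should be treated as stimulus onset.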